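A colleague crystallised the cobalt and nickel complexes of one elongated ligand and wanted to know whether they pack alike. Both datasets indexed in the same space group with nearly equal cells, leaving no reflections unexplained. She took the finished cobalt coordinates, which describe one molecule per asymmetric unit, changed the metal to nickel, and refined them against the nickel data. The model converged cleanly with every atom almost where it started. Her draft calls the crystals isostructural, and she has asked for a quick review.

Her conclusion is sound. With a ligand this long, a reviewer should consider whether the evidence covers only part of the crystal. That can happen when the claim rests on a similarity search. XPac may find a three-dimensional arrangement made of every second molecule, and a 15-molecule Mercury overlay may never leave one double layer. Such claims call for inspection of the matched arrangement and an overlay of 20 to 30 molecules.

Here, the complete cobalt model refined against the nickel data in the same cell and space group, with hardly any movement. The asymmetric unit, symmetry and lattice together fix the position of every molecule. Since all three agree, there are no intervening molecules that could differ, and the layers must stack in the same way. The fully indexed patterns also give no hint of an overlooked doubled axis.

She should keep the sentence and finish in the normal way, tabulating both cells and the refinement statistics. The experimental section should mention that the cobalt coordinates supplied the starting model.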